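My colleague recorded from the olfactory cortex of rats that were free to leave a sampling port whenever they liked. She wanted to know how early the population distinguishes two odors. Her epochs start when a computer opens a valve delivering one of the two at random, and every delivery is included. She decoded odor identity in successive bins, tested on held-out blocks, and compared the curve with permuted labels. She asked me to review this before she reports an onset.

Slow neural signals remember their state, so epochs selected by a self-timed action can be separable well before it without forecasting it. That selection omits the occasions when the same state produced no action. Had she aligned to port withdrawal and claimed to predict the rat's choice, she would need regularly sampled windows and a simulated null with matching dynamics.

Her epochs, however, begin at valve opening, and the label is an odor assigned by the computer. The rat's neural state determines neither the label nor which deliveries are analyzed. Activity already under way therefore cannot differ systematically between the classes, however slowly it changes. This is an ordinary response to a stimulus, and label permutation is the appropriate null.

She should go ahead, correcting for the number of bins tested and checking that smoothing does not carry later spikes into earlier bins. After allowing for the odor's travel time from valve to nose, she can report the onset as the earliest time at which she could detect odor information.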